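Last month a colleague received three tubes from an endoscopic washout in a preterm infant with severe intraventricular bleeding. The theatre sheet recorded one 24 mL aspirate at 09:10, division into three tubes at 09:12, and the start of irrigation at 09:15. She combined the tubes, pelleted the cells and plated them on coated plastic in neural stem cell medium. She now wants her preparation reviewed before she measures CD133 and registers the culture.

Her preparation is sound. Combining containers from this operation would be a concern if any held lavage fluid, since washings produce a much smaller proportion of CD133-positive cells and would probably reduce the purity of a shared culture. Here the recorded times show that all three tubes came from a single aspirate taken five minutes before irrigation. She merely reunited portions of the preferred sample, and separate flasks would have offered no gain in purity. She should proceed with flow cytometry at passage 3 and register it as one culture.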